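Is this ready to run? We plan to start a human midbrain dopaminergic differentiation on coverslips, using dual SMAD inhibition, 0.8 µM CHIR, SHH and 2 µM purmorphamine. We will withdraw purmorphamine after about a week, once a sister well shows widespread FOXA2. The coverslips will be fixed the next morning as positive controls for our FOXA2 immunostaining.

Stopping on an early sign makes me ask what has to happen afterwards. Such signs mislead when success depends on a further step, as when polymer microchannels look well moulded but lose much of their depth during soaking and sealing.

In this differentiation, the further step is usually acquiring full midbrain identity. Early purmorphamine withdrawal can leave EN1 low despite abundant FOXA2, so people who need dopaminergic progenitors should set the duration by EN1/LMX1A co-expression.

Your coverslips, however, only have to contain FOXA2. The marker is itself the product, and you are inferring nothing later from it. Run the plan as written, withdrawing when the sister well is positive and fixing the next morning.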